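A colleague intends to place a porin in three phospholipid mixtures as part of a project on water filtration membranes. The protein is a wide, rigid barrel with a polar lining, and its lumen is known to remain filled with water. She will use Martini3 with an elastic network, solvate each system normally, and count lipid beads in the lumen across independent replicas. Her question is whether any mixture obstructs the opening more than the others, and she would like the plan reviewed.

The plan is sound. Extra runs with water excluded are called for when a pore dries atomistically but stays wet in Martini3, as happens with calcium-free Aplysia BK under an elastic network. There, a difference between membranes can hold only while the pore is wet. This porin's wide, polar lumen stays hydrated, so it has no dewetted state to represent, and emptying it would answer no useful question. She should keep the other settings identical across mixtures, take her errors from the replicas, and proceed with normal solvation.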